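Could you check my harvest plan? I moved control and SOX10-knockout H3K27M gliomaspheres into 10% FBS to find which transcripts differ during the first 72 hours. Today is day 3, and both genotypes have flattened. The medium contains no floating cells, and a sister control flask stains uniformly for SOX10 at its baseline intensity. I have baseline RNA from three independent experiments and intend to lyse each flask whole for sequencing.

A hasty whole-flask harvest can make controls resemble knockouts when weeks in serum have split them into floating spheres and adherent cells that have silenced the factor. Those fractions need separate analysis. Your controls, however, are one attached population that still expresses SOX10 throughout, so there is nothing to separate, and day 3 suits your question.

Lyse each flask today as planned. Process both genotypes together, and compare their changes from baseline, accounting for experiment. Report the differences as the early transcriptional response to serum.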